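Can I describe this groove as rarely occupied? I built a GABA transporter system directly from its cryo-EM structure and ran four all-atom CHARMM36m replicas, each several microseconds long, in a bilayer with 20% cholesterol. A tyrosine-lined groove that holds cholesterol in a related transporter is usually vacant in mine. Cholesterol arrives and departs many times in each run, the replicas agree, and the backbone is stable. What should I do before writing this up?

Best answer: A low occupancy with many arrivals and departures arises when cholesterol can reach a groove but does not stay long. Your description fits that ordinary reading.

There is a setting in which I would hesitate. In Martini 2.2 with ElNeDyn, springs maintain the backbone while a coarse-grained side chain can swing artificially from the core into the membrane. That can change cholesterol binding in every replica without showing in backbone RMSD. The response there is to compare orientations with atomistic references and restrain the residues that flip artificially throughout production.

Your runs, however, are all-atom and began directly from the experimental structure. No coarse-grained stage existed to introduce that artifact. You have no reason to pin the tyrosine, and doing so could suppress real motion. Carry on with the normal analysis.

First, drop the opening portion of each run, until the amount of cholesterol near the protein has leveled off. Lipids mix slowly in atomistic membranes, so judge this from a plot.

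Second, define the site from the residues equivalent to those in the related transporter. State your heavy-atom distance cutoff and how many lining residues a cholesterol must touch to count as bound.

Third, compute the fraction of retained frames that meet this definition in each replica. Give all four values, their mean and their spread.

Fourth, report the number and typical duration of visits, ignoring momentary flickers across the cutoff. This shows readers that the groove was actually sampled.

Fifth, vary the cutoff modestly and apply the same analysis to other grooves, so that the low value has some context.

If the result holds, write that the groove is rarely occupied in this conformation, with this force field, at 20% cholesterol. Related proteins need not share every lipid site.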